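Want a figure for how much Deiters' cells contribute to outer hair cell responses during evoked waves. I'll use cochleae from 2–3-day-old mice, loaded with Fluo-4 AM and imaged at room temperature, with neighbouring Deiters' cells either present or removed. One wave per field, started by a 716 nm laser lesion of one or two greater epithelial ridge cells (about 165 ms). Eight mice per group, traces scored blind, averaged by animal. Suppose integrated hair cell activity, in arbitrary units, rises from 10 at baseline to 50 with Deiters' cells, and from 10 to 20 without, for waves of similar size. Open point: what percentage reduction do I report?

The percentage depends on whether you count activity that would have occurred without a wave. Your baseline is 10 in both groups, so the wave adds 40 units with Deiters' cells and 10 without. The matching baselines also argue against removal having generally disabled the hair cells.

Using a laser lesion assumes that the tissue can propagate an ATP-driven wave and that the cells being measured escape direct injury. The neonatal greater epithelial ridge suits this well, because it naturally generates purinergic waves, and a lesion of one or two cells there is separated from the outer hair cells. Injury could still give a stronger stimulus than a spontaneous event. To distort your comparison, though, it would have to act differently between groups, and you have the same lesion, similar wave sizes and only one wave per field. Any difference from natural waves limits extrapolation, but your question concerns evoked ones.

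Integrated Fluo-4 signals also rely on fluorescence tracking calcium reasonably well. Immature outer hair cells produce calcium spikes that this dye readily detects, although large bursts may approach saturation. That would compress the larger response more and make your reduction somewhat conservative. Nothing here suggests substantial saturation, and the figure is best described as a change in measured calcium activity in any case.

Report a 75% reduction in the wave-evoked, baseline-subtracted response, calculated as (40 − 10)/40, with a confidence interval from the animal averages. The fall from 50 to 20 is 60%, but that describes total activity, including baseline. You could write: “Removing neighbouring Deiters' cells reduced the increase in integrated outer hair cell calcium activity during laser-evoked waves by 75% at room temperature.”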